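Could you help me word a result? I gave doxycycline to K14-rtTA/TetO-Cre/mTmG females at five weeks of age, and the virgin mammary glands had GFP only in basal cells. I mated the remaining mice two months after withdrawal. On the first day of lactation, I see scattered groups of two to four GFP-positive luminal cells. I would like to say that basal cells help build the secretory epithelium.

Those groups probably reflect driver leak. K14-rtTA/TetO-Cre can permanently label luminal cells during pregnancy without doxycycline, even when virgin labeling is strictly basal.

Collect never-induced females with all three transgenes, matched for parity, on the first day of lactation. Count luminal clones per area of epithelium in each mouse, then subtract the never-induced mean from the induced mean. Only an excess could suggest basal origin. Evidence for the leak is limited, so you need your own colony's rate. Until you have it, write that the clones probably reflect doxycycline-independent recombination.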